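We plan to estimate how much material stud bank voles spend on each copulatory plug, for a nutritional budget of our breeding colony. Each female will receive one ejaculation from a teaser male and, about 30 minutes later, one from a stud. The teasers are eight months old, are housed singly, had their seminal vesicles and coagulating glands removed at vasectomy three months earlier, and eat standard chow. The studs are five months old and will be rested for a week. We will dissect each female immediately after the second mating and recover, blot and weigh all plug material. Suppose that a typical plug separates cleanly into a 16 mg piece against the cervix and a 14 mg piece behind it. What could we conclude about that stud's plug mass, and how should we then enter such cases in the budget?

It is tempting to give the 16 mg piece to the teaser, since he mated first, and the 14 mg piece to the stud. But could our teaser make a plug? Vasectomy alone would leave him able to, but he also lacks the seminal vesicles, which supply the bulk protein, and the coagulating glands, which supply the enzyme that cross-links it.

Could he have secretion left over? The stores went with the glands three months ago, so that is not credible. His remaining prostate and bulbourethral glands may contribute a little fluid, but hardly a solid piece as large as the stud's. Incomplete surgery would have to leave a lot of working tissue, and we have no independent reason to suspect that. His age, housing and diet cannot replace missing glands.

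Could the female have supplied it? She may add mucus and shed cells, but we would not expect those to form a substantial plug. An earlier male would require a mating outside our stated schedule.

Does the clean separation itself imply two males? It tells us only that there was a boundary or weak plane. One male's material could set in successive portions or part during dissection. We cannot tell which from the weights, and lying against the cervix does not identify the donor when the first male leaves no plug to occupy that position. Two stud ejaculations could also give two pieces, but our protocol allows one, and the material would still be his.

Might we be missing some? Immediate dissection leaves little time for loss, although what we measure is recovered, blotted wet mass rather than dry matter or the whole ejaculate.

So we should attribute both pieces to the stud, giving 16 mg + 14 mg = 30 mg, and enter such cases as one plug of 30 mg wet mass from one ejaculation, noting that it came out in two pieces. We should neither subtract a teaser share nor exclude the case. Given the surgery described, we can be highly confident of that attribution.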